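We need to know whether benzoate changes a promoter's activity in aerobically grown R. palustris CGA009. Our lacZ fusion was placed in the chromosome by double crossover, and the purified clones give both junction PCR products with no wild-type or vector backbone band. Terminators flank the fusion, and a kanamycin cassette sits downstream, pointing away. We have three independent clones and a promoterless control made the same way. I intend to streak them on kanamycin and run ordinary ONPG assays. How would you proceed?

Keep your kanamycin-marked strains and run the assays as planned. Kanamycin becomes a concern in CGA009 when it has to maintain an introduced replicating plasmid. Some combinations of origin and cargo, including pBBR1 with lacZ, can drop below one copy per chromosome, which makes gentamicin the default for such work. Your fusion is a verified double crossover and is inherited with the chromosome, so there is no reason to change markers or measure plasmid copies.

1. Streak all three clones and the promoterless control on your usual kanamycin plates, and start a liquid culture from each. The assay cultures do not need antibiotic.
2. Divide each starter between your base medium and the same medium with benzoate. Match the pH, starting density and aeration.
3. Harvest at a similar mid-exponential density and record OD600.
4. Pellet a known volume, resuspend it in Z buffer, and permeabilize with SDS and chloroform. Bring the tubes to 28 °C.
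5. Add 0.2 mL of ONPG at 4 mg/mL to each 1 mL sample and start timing. Include a blank without cells.
6. When the mixture is pale yellow, stop it with 0.5 mL of 1 M sodium carbonate and note the time. Spin out the debris and read the supernatant at 420 nm against the blank.
7. Calculate activity as 1000 × A420 / (t × V × OD600), where t is the reaction time in minutes and V is the culture volume assayed in milliliters. Use a second reaction time to confirm that color develops linearly.
8. Subtract the promoterless activity in the matching medium. For each clone, divide the activity with benzoate by the activity without it, and report the three ratios with their mean and spread.

You can read a consistent difference as a change in expression of the fusion.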